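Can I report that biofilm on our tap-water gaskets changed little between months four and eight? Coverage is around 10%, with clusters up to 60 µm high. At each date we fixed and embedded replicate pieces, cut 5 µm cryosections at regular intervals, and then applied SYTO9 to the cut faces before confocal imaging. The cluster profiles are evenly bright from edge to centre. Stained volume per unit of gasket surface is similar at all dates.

Yes, provided the uncertainty is small enough. Flat biovolume can conceal growth when intact clusters take up dye only around the outside. You stained after sectioning, which exposed the interiors directly, and they are evenly bright, so that concern does not apply.

Proceed with the usual comparison. Use one thresholding rule, divide stained volume by the gasket area that the sections represent, and average within each replicate piece. Report the change between months four and eight with its confidence interval. If that excludes any change of practical importance, conclude that biovolume was stable.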